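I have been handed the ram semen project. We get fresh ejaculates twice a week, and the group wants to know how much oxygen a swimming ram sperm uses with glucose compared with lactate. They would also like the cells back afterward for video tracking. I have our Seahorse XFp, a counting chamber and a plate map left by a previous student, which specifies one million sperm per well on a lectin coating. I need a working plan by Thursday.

The coating would hold the cells I need swimming, so I will omit it. That changes the load. The XFp reads a temporary 2 µl chamber within a 200 µl well, so a million suspended sperm would put just 10,000 under the sensor.

For mouse sperm, about eight million per well gives stable rates. That sounds suffocating, but mixing restores the oxygen used during each reading. I cannot assume ram sperm have the same demand, so I will first try four, eight and twelve million in duplicate.

1. I will wash the sperm and adjust them to 100 × 10⁶/ml with wide-bore tips.
2. I will put 40, 80 or 120 µl into uncoated wells, keeping two blanks.
3. I will spin at 1,300 × g for one minute in each plate orientation.
4. I will replace the supernatant with 200 µl of modified Tyrode's medium (pH 7.4, 37°C, NaCl replacing HEPES and bicarbonate), resuspend the cells and fill the blanks.
5. After 12 minutes of equilibration, I will run cycles of two minutes mixing, one waiting and three measuring. I will drop the first two and average cycles three to six.
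6. I will subtract the oxygen consumption left after rotenone and antimycin A (1 µM each), sparing any wells meant for tracking.
7. Finally, I will mix each well and count 10 µl.

My calculation is rate per sperm = measured rate / (sperm per µl × 2 µl). Using the whole well's count would make the answer about 100 times too small.

For the substrate comparison, I will choose a load with a clear, steady signal and full oxygen rebound every cycle. I must watch for settling, which inflates per-sperm rates. Motility after a run is not established, so I will track a time-matched aliquot too.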